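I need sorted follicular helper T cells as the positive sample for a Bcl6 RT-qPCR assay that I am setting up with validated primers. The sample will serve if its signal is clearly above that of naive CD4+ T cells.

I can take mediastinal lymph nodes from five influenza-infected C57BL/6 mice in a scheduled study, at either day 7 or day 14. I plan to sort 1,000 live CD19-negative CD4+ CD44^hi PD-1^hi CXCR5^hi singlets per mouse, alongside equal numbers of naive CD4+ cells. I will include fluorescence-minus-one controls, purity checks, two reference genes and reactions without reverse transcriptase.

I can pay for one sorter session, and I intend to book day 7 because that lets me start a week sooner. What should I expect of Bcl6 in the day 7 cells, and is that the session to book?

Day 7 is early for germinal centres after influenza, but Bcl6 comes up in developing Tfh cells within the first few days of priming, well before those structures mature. Does it matter that the cells in my gate may still be immature? Bright PD-1 and CXCR5 staining this early does not guarantee peak Bcl6, and the level may be considerably higher once germinal centres mature, although labs' results on that are mixed. If I wanted to call these germinal centre Tfh cells, or use them as a standard for maximal expression, I would have to check the time course in my own mice. But my only comparison is with naive cells, and even developing Tfh cells should be clearly above those.

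Naive cells contain some Bcl6 transcript, so I don't expect a blank comparator, and my five paired samples will show the actual margin. The CD19 exclusion, singlet gate and purity checks guard against B cell signal, while the reference genes and reactions without reverse transcriptase cover input and genomic DNA. An inflamed draining node should readily supply 1,000 gated cells.

I'll book day 7 and run the sort as planned, expecting Bcl6 clearly above naive.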